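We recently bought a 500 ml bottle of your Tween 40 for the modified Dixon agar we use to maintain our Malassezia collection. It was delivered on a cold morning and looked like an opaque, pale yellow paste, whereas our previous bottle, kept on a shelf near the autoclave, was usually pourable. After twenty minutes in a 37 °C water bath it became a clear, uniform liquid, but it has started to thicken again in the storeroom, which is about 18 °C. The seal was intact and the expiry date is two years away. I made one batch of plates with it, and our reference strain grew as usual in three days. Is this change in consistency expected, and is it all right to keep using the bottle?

Yes, this is expected, and you can keep using the bottle. Tween 40 solidifies at around room temperature, so it is often an opaque paste after a cold delivery or at 18 °C. Your previous bottle probably stayed pourable because the shelf near the autoclave was warmer. Melting to a clear, uniform liquid and supporting normal growth of your reference strain are both what you would expect from good material.

Before use, warm it at 37 °C with the cap closed until it is completely clear, then swirl it, because a partly melted bottle may not give a uniform sample. Dry the outside before opening so that bath water doesn't get in.

To save melting all 500 ml each time, divide it into clean, tightly capped tubes holding enough for one batch, and store them at room temperature away from light. They will melt in a few minutes. Weighing is also easier than pipetting such a viscous liquid, and 10 ml is about 10.8 g.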